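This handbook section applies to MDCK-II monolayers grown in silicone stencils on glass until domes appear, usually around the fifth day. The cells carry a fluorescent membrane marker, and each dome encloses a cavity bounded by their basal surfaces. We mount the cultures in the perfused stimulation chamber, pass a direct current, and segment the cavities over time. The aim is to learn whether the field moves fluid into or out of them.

A dome's volume reflects both fluid transport and the movement of the sheet it is attached to. DC fields drive collective migration, called electrotaxis, which can deflate a dome that would otherwise fill, probably by making its rim fail. Untreated domes can therefore give the wrong sign, and tracking alone cannot restore it. Steps 1 and 5 matter most.

1. Titrate the PI3K inhibitor LY294002 on flat monolayers at the working field until velocity along the field is near zero. Start around 25 µM, since 50 µM can reverse migration. Avoid blebbistatin, which relaxes the wall and exaggerates swelling.
2. Peel away the stencils, because silicone can absorb the drug. Preincubate for an hour and use the same concentration in the perfusate.
3. Run field and sham with and without inhibitor to separate drug effects from field effects. Use 7.5 V/cm (about 1.1 mA/mm²), with one hour of baseline, four of stimulation and three of recovery. Lumens risk bursting near 10 V/cm.
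4. Collect 1 µm confocal slices at least every ten minutes, including the adjacent monolayer so that motion is measurable. Normalize each volume to its baseline.
5. Measure velocity around every dome, because stalling can be uneven. Derive a cutoff from sham motion, blind to volume, and apply it to all groups. Infer transport only from domes that pass, and report the rest separately.
6. Compare stalled, stimulated domes with drug-treated shams, and plot volume change against local speed. Deflation should become inflation as speed drops. Exclude movement and leaks before calling any remaining deflation outward transport.
7. Test ouabain, bumetanide or a CFTR inhibitor, since swelling driven by ion transport should weaken.

Report a direction rather than a rate, because the evidence involves one line and one drug that could affect transport. Fields appear to fill lumens whichever surface faces inward, but this remains provisional.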